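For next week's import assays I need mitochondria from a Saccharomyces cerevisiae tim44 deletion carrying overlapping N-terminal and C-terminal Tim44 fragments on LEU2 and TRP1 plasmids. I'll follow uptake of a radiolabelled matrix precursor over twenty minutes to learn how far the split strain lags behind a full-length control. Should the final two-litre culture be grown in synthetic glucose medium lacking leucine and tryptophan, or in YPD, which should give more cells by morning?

Most people would reach for YPD, reasoning that cells which need both halves must keep both plasmids. But the cells need only Tim44 function, and an intact copy provides it. Full-length Tim44 can reappear in this kind of strain after one night without selection. My import curves could then make the defect look milder than it is.

I'll use the dropout medium. Mitochondria from log-phase cells kept in selective glucose medium at 30°C show no full-length protein by immunoblot. Selection is the likely reason, but medium richness, growth phase and sampling may also matter, so I'll copy the conditions together.

First, I'll streak the frozen stock on plates lacking leucine and tryptophan. I won't pick from any YPD plate.

Second, I'll keep both selections in the starter and in the two-litre culture, with glucose as the carbon source and the shaker at 30°C. The control will carry an empty second vector so that it can grow in the same medium.

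Third, I'll measure the starter's doubling time and set the inoculum so that the big flask is still in log phase at harvest. The split strain is slower, so it needs a head start. If I need more material, I'll add flasks.

Fourth, I'll immunoblot an aliquot of each mitochondrial preparation beside full-length mitochondria. The antibodies must recognise both fragments and intact Tim44. I want two fragment bands and nothing at the full-length position. This check works whether an intact gene arose by recombination through the overlap or came in with a few contaminating cells.

Finally, I'll discard any preparation showing the intact band and restart from a verified colony. Long-passaged cultures will be rechecked even if they never left dropout medium. I'm ordering the medium today, and the import reactions will start once the blot is clean.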